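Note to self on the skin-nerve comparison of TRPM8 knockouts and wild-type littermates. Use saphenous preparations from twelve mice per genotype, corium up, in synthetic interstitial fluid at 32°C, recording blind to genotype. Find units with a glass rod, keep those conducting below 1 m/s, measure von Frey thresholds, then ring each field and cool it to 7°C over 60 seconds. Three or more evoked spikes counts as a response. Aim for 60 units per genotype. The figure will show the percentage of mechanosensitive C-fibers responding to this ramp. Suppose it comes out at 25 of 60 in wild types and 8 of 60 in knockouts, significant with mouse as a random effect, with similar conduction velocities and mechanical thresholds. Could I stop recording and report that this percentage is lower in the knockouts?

We have about 42% against 13%, so let us see whether anything between finding a unit and counting it could produce that gap artificially.

We search with a glass rod, which misses mechanically insensitive cold receptors, many of which express TRPM8. That would matter for a claim about all cold-sensitive fibers, but our figure is explicitly about mechanosensitive ones. We then keep units below 1 m/s. Could the knockout move fibers across that cutoff, or make them harder to find? Similar conduction velocities and von Frey thresholds give no sign of it, and blinding protects us from searching differently.

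Next we ring the field and cool it. A leaky ring or a deep ending could weaken the stimulus, and earlier probing could alter a unit's sensitivity, but both genotypes get the same blind handling. The spikes then become a yes or no. Some knockout fibers might fire only twice, or need temperatures below 7°C, and we would count them as nonresponders. That is correct for our question, which concerns this ramp and a criterion fixed beforehand. The eight remaining responders are no contradiction either, since cold transduction does not rest on TRPM8 alone.

Finally we pool the units. Fibers from one animal are not independent, so a few unusual preparations could mislead us, but we have twelve mice per genotype and the difference holds with mouse as a random effect. Littermates limit background differences. Nor are we stopping early because the result looks good, as 60 units per genotype was the target.

None of these concerns undermines the comparison, so yes, we can stop with high confidence. We report that the percentage of mechanosensitive C-fibers responding to this ramp is lower in TRPM8 knockouts, at 8 of 60 against 25 of 60 in wild types.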